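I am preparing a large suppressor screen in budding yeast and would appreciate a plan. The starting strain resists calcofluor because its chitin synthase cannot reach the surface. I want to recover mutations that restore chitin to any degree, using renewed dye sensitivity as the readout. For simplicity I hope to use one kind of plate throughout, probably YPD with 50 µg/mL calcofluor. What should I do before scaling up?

Let a small pilot choose the plate. On the one you propose, weak suppressors can grow as well as their parent, leaving you with only the strong ones. Synthetic complete (SC) medium at the same dose can reveal them, though inhibition will be partial and the best conditions may vary with background and recipe.

Take wild type, your resistant parent and a known weak suppressor. In Saccharomyces cerevisiae YPH499 chs6Δ, apl6Δ fills that last role. Spot them on YPD, buffered YPD and buffered SC, each containing 0, 50 or 100 µg/mL calcofluor. For buffering, use 0.7 M KH2PO4, pH 7.0, as 10% of the final volume, which prevents the dye from precipitating in SC.

Look for the lowest dose that tells the weak suppressor from the parent. More dye is not automatically better, as there are some indications that YPD at 100 µg/mL inhibits a trafficking mutant without added chitin.

Keep YPD if it passes. If only SC passes, screen on SC and revisit any earlier negatives. Either way, confirm important or conflicting hits by measuring chitin.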